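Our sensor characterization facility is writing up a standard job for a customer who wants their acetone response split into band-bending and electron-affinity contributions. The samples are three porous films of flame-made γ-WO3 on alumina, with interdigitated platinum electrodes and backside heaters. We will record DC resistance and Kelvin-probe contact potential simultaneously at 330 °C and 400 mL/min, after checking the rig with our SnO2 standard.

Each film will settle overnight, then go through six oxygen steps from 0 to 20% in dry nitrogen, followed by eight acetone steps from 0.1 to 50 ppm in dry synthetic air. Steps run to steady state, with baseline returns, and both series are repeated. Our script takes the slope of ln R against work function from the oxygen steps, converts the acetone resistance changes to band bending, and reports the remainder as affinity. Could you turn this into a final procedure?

Your measurement sequence covers most ordinary problems. Dry gases limit water dipoles, steady-state steps and baseline returns expose drift, and simultaneous recording keeps both signals on the same surface state. Acetone combustion on the hot film or platinum may lower the delivered concentration, but both signals still see the same exposure, so that should not undermine the split.

The weak point is the oxygen calibration. Your script assumes that oxygen changes only band bending, leaving electron affinity and the bulk Fermi level fixed. That is a reasonable approximation for SnO2, but WO3 gives up lattice oxygen more readily. At 330 °C, especially in nitrogen, changing vacancy populations could alter both the surface dipole and the donor density. The fitted slope would then absorb those effects, and the script could create or conceal an acetone affinity contribution. I consider this a substantial risk, although I cannot predict its size. Your SnO2 standard only verifies the rig, and reversible vacancy exchange could give a straight, repeatable, misleading line.

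There is a useful check within the data. For conduction over depletion barriers with fixed doping and affinity, ln R should rise with work function at about 1/kT, or 19 per eV at your temperature. Agreement would support the calibration without proving it, while disagreement would not tell you which assumption failed.

Keep the rig check, settling, gas steps and repeats, but make the conversion conditional. For each film, accept the oxygen slope only if the plot is linear, reversible and within a preset tolerance, say 20%, of 1/kT. Where it passes, report the split as a model-dependent estimate, noting that any bulk reduction by acetone also enters it. Where it fails, deliver resistance and work-function changes against acetone concentration, and tell the customer that these measurements cannot uniquely separate the two contributions.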